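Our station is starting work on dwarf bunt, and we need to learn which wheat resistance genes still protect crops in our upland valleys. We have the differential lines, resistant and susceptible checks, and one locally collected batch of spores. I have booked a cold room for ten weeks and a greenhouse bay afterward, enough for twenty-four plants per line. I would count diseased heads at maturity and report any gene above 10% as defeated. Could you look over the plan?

Put the deciding test outdoors, at a valley site with dependable snow cover. With common bunt, lengthy constant cold followed by greenhouse growth can send several field-effective genes over 10%. Checks at either extreme barely move and rankings stay similar, so neither warns you. That evidence is narrow and does not establish the same effect for dwarf bunt, which needs its own comparison.

1. Sow all lines in autumn, using the usual soil-surface inoculation for dwarf bunt. Plant at least two randomized blocks of roughly 140 plants per plot, and repeat next year.
2. Score 100 × bunted heads / total heads, including partly bunted heads. Passes mean little if the susceptible check is below about 50%.
3. Report a gene as defeated only when it repeatedly exceeds 10% outside. Send borderline cases back to the field.
4. Use your booked space to test the same spore batch, and compare each line's verdict across settings without applying a blanket correction.

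Until field results arrive, an indoor failure is unconfirmed. If that gene holds outside, retain it, note possible environmental sensitivity and pair it with another effective gene.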